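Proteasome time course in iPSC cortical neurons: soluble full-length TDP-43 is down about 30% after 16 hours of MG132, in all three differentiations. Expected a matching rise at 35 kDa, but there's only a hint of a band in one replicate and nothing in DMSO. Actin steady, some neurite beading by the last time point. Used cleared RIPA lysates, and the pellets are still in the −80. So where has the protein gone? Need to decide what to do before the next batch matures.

Most likely it's in the pellets. Proteasome inhibition drives TDP-43 into RIPA-insoluble material, and the 35 kDa fragment tends to go there too, so cleared lysate can miss both. Full-length protein can also become insoluble without being cleaved, so there needn't be a matching rise.

Extract the pellets before committing the next batch. Wash once in RIPA, respin, and sonicate in 7 M urea, 2 M thiourea, 4% CHAPS and 30 mM Tris at pH 8.5, using about a quarter of the original lysis volume. Keep it at room temperature and don't boil, since hot urea carbamylates proteins. Heating in 2% SDS with sonication is a simpler alternative. Run soluble and pellet fractions together for DMSO and MG132, loading by cell equivalents and accounting for the concentration factor. Probe with a C-terminal antibody, normalise to total protein, and keep the top of the blot to catch smears. A pellet gain that roughly covers the soluble loss settles it.

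If the pellets don't account for it, the next candidate is toxicity, given the beading. Steady actin doesn't exclude that, because equal protein loading hides cell loss. Check protein yield per well and blot the existing lysates for cleaved caspase-3 or PARP. After that comes reduced synthesis, since MG132 suppresses translation through the stress response. Phospho-eIF2α or puromycin labelling would point that way.

I wouldn't interpret the single faint band or the empty DMSO lanes yet. An antibody against the extreme N-terminus would miss that fragment, and Proteintech 10782-2-AP can miss it at low levels despite an overlapping immunogen. If you used either, try the mouse monoclonal Abcam ab57105 on your remaining soluble lysates. Its advantage varies between labs and is uncertain in neurons, so run it beside your current antibody, with a staurosporine-treated positive control. MG132 also inhibits calpains, which can change the cleavage pattern.

For the next batch, collect at 0, 4, 8 and 16 hours, with a sister well lysed directly in SDS for total TDP-43. Unchanged total with falling soluble protein means redistribution. Add an LDH assay, coverslips for TDP-43 staining, and a bortezomib arm at about 10 to 100 nM to check specificity. If the shift only appears once neurites bead, lower the dose before attributing it directly to proteasome inhibition.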